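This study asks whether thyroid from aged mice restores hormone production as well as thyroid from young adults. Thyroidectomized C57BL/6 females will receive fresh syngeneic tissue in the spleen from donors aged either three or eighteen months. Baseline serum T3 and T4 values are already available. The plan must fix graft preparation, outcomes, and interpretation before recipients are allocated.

Fragment size will be fixed at 0.7 mm in both arms, because overly fine mincing could erase both sets of grafts and conceal any age effect. Although 0.2 mm pieces favor oxygen diffusion, they tend to disappear. The spleen reperfuses grafts in about two days, so cutting injury probably matters more. For width d and damaged depth t, the intact fraction is approximately (1 − 2t/d)³. Assuming t is 0.05 mm gives 13% at 0.2 mm and 63% at 0.7 mm, although this model is untested.

1. We will move each spleen beneath the skin, with its vessels intact, one week before grafting.
2. We will divide each lobe into about three pieces and trim them to 0.7 mm. Anything larger risks bleeding.
3. We will suspend 1.5 mg per recipient in 75–100 µL of 0.75% hyaluronic acid. Neither this carrier nor translocation is known to be essential.
4. We will inject through a 20G needle without further trimming, because the pieces deform through its roughly 0.6 mm bore. If pilot animals bleed, both arms will use 0.5 mm and 23G.
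5. At four weeks, we will serially section spleens and count follicles every 50–75 µm, recording colloid, epithelial integrity, and necrosis. Donor ages will be compared using one total per recipient.
6. We will measure T3 and T4, which should normalize at about that time. In a subset kept alive after splenectomy, falling levels will confirm the graft as their source.

Follicle counts normally dip before rising between weeks two and eight, so a low early count alone will not be classified as failure. Conclusions will apply only to the spleen.

Findings vary among laboratories, and 0.7 mm is a practical ceiling rather than a proven optimum. Our pilot will therefore check several sizes at equal mass, recording needle gauge because injection damage may also affect survival.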